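Anyone deleting a mouse gene with a photoreceptor driver expects the resulting defects to come from photoreceptors. Yet the 12-kb Crx-Cre driver also acts in the eye's pigment epithelium and parts of the brain. With an essential gene, disordered retinal layers and stunting can follow, probably from these extra deletions, and photoreceptors take the blame.

In fly larvae, VGAT-Gal4 is used to manipulate neurons that release GABA, but it also reaches insulin-producing cells that regulate growth. Even when a second supposed GABA driver gives a matching change in body size, different cells may be responsible. In both fields, a tool's name promises a narrower reach than it has, and the named population is credited with whatever the others do.

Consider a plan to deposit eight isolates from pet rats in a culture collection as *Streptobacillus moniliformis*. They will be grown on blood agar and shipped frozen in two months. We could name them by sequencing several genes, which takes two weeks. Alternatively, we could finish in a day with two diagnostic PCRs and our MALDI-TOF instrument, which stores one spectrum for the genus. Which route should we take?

The quick route relies on tests named for one target, with its nearest neighbours unrepresented. Traits shared with those neighbours will be read as proof of identity. Here protein peaks and primer sites do the selecting, as the drivers did, and a sister species is the unintended population. Agreement between tests offers as little protection as agreement between fly drivers. The collection could receive another species, whose properties would thereafter be attributed to *S. moniliformis*.

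Distant relatives do fail the spectral match, but one at roughly 89% genome identity can reach the 2.0 threshold and give both PCR products. The quick route therefore secures only the genus. This may not hold in every laboratory, since reports are mixed, so take the sequencing route and check your instrument's calls against it. Read nearly the whole 16S gene, including the first 300 bases, expecting about 99.8% identity or better for true members. Then build a *groEL*, *recA* and *gyrB* tree with type strains, and deposit under the species name only those isolates within its cluster.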